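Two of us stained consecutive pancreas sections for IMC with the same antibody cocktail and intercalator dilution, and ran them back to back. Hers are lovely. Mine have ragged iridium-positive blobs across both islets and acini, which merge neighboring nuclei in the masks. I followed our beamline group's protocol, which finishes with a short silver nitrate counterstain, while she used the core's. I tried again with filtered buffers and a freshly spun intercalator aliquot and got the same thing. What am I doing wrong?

The silver nitrate step is the likeliest cause, so your technique is probably fine. Silver applied after the iridium intercalator can form flakes containing both metals, which get segmented as nuclei. They form on the section, so filtering and spinning won't help. Leftover buffer chloride may contribute, but the mechanism is uncertain. Even dilute silver can do it, and neither further dilution nor a water wash is a proven fix.

Next time, follow the core's protocol and leave the silver out. Typically that means 125 µM intercalator stock at 1:400 for 30 minutes, a buffer wash, a brief ultrapure water rinse and air drying. Use fresh buffers and jars that have never held silver. To confirm the cause, stain two consecutive sections together, add silver to only one, and ablate a small region of each.

Before that, look at your unablated tissue in brightfield for gray, brown or black deposits. If you recorded masses 107 and 109, check whether they coincide with the blobs. Tell the operator about the silver before running more, since heavy deposits can overload the detector and carry over.

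If the silver-free section also has blobs, the next suspect is intercalator drying onto the tissue or being poorly rinsed off. Keep the section fully covered in a humid chamber, and stain alongside your colleague using her reagents to find the remaining difference.

For your existing data, dropping the silver channel leaves the false iridium signal in place, so try segmenting on histone H3 if it's in the panel and looks clean. Check the antibody channels under the blobs and exclude any affected areas. Otherwise, restain fresh sections, as stripping silver risks your antibody signal.

If you need morphology, use a serial H&E, ask the core about ruthenium counterstaining, or build an outline from markers such as pan-cytokeratin, CD44 and fibronectin. Scale each from zero to one between its 0.5th and 99.5th percentiles, clip and average. Keep silver for sections without iridium, at the beamline too.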